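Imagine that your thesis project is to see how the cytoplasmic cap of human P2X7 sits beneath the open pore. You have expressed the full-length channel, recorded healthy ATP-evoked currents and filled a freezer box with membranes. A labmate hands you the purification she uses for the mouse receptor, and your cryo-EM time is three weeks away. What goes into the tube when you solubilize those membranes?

You want 40 mM dodecyl maltoside and about 17 mM cholesteryl hemisuccinate, or CHS. Her mouse recipe will say 8 mM, but the human channel needs roughly double. Skimp on it, and you will still see the extracellular domain and the pore helices, so everything seems fine until you look underneath. The cap, anchor and ballast will be faint or gone. Nobody has pinned down the best concentration, so check early by 3D classification. If intact protein gives you many particles without those parts, think about sterol before you think about flexibility.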